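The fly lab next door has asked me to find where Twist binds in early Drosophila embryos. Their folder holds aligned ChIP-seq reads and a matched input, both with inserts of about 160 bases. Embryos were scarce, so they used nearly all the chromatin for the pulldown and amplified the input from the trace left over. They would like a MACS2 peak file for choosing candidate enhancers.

An input amplified from a trace may be patchy. MACS2 would read its gaps as low background and could promote noise into peaks. I don't know that this happens in these embryos, so I'll call with and without the input, using `--nomodel --extsize 160 -q 0.05` both times.

Any additional peaks get their own examination for summits above the flanking ChIP signal and Twist motifs above matched random sequence. If they hold up, I'll use the input. If they don't, I'll send the no-control calls, less those sitting on obvious input spikes.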